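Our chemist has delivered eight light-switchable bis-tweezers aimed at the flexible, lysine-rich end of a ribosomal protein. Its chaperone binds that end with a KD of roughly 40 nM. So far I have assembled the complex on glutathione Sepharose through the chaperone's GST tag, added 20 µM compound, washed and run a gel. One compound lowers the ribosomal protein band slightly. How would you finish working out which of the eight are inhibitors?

Change both the mixing order and the readout. Tweezers may fail to dismantle such a tight complex, and adsorption to Sepharose can conceal real activity. Order a fluorescent peptide covering that end. Incubate it at 50 nM with 20 µM compound, then titrate chaperone from a stock containing both at those concentrations. Fit anisotropy to obtain apparent KD, and keep compounds that reproducibly raise it above solvent, looking for around tenfold. Support comes from few compounds, so test your own resin without chaperone for lingering yellow colour or retained protein.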